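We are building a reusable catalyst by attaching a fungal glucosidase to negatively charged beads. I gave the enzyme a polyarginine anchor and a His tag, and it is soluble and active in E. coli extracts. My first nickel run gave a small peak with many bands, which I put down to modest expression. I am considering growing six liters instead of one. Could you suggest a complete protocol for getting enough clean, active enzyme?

Treat the crude lysate overnight with 0.2% sarkosyl (N-lauroylsarcosine) before you invest in more culture. Proteins with cationic anchors often escape nickel resin despite being soluble, leaving a small, dirty peak. Tag masking is a plausible but unproven explanation. If capture is the problem, extra cells will mostly send extra enzyme to waste.

1. Break the cells in 40 mM Tris pH 8.0, 500 mM NaCl and EDTA-free protease inhibitors. Reserve a portion to purify your usual way.
2. Before any centrifugation, add 1 mL of 2% sarkosyl in the same buffer for every 9 mL of the remaining lysate.
3. Rock gently at room temperature for 15–18 hours. This treatment is the essential change, and colder or briefer versions have not been validated.
4. Spin for 45 minutes at 15,000 × g and 4°C. Pass the supernatant through a 0.45 µm filter and then a 0.22 µm filter.
5. Apply it to the column and wash with the Tris and salt buffer, saving both flow-through and wash.
6. Run a linear gradient into that buffer supplemented with 500 mM imidazole and 0.2% sarkosyl.
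7. Dialyze thoroughly against a detergent-free buffer that suits the enzyme. One option is 166 mM sodium bicarbonate pH 8.0, with or without 333 mM NaCl.

Use a Western blot to see how much target each portion lost during loading and washing. For equal lysate inputs, compare total eluted protein multiplied by fractional purity, since contaminants inflate a simple protein reading.

Only a few scaffolds are known to tolerate this treatment, and sarkosyl slightly alters conformation while present. After dialysis, measure activity per mole of enzyme and look for aggregates by dynamic light scattering. If the gel shows clipping, test a shorter or colder incubation. Avoid swapping in another detergent without testing it, because some give dirtier, aggregated protein.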